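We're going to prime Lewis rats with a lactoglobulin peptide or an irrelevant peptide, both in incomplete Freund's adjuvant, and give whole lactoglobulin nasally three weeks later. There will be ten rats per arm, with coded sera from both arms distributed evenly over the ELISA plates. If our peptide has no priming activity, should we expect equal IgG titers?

Plate drift is what people usually blame for a false difference, and your balanced layout deals with it.

Expecting equality, though, assumes that the dummy treatment does nothing either. Two treated groups separate when either one responds, and a fall in one looks exactly like a rise in the other. If the irrelevant peptide holds back the lactoglobulin response, your inactive peptide will come out ahead and be declared a success.

So the titers may differ. Limited evidence in mice shows that a control peptide can depress later antibody titers about threefold, even one with no homology and no measurable immunogenicity after priming. The reason is unsettled, and I can only suspect the same of rats.

To find out, run a third arm of ten at the same time, with adjuvant alone followed by identical nasal doses. An inactive test peptide should match that arm, and a suppressive control should fall below it. Put Tukey intervals on the log10 differences, and claim a benefit only if your peptide outperforms both arms.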